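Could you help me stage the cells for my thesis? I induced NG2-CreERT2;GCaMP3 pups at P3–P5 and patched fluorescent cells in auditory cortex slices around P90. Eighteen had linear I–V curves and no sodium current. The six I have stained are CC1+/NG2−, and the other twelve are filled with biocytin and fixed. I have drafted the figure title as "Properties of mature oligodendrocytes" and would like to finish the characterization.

Most people would first combine age, CC1 and a linear curve and conclude that the cells are mature. However, differentiating cells share that profile, and GCaMP3 becomes faint by the myelinating stage. By choosing cells that glowed, you probably chose ones that still lack myelin basic protein (MBP), even at P90.

Retitle the figure "Differentiating (putatively premyelinating) oligodendrocytes," and mention live fluorescence targeting in the legend.

Next, spend your twelve remaining fills on MBP. Give them four nights in primary antibody with 1% Triton, and score only cells surrounded by stained myelin at their own depth. Step through each arbor at about 0.3 µm intervals, as a flattened stack can lend it a neighbor's myelin. Expect mostly or entirely ramified, MBP-negative cells. Any cell whose processes run into MBP+ sheaths does count as myelinating.

Finally, since the loss of brightness is not well quantified, stain fixed auditory cortex with anti-GFP. If myelinating cells emerge only then, they were probably present in your slices but too dim to target.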